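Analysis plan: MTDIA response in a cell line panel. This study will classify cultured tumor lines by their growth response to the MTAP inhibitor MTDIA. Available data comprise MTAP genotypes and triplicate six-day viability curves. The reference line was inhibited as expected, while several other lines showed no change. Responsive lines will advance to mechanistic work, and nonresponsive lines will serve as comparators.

**Rationale.** No MTAP-expressing line will be classified as nonresponsive on fewer than 12 days of treatment with added methylthioadenosine (MTA). In slow responders, the IC50 can fall a thousandfold or more over that period and end in the nanomolar range. Replicate agreement and a responding reference cannot show that exposure was sufficient, so the existing flat curves are designated unresolved.

1. **Eligibility.** MTAP-deleted lines will be set aside because they lack the target.

2. **Conditions.** A broad inhibitor series beginning near 1 nM will be crossed with 0, 10 and 20 µM MTA, with an inhibitor-free control at each level. Cellular MTA diffuses away, so unsupplemented cultures alone cannot establish resistance.

3. **Maintenance.** Medium, inhibitor and MTA will be renewed every 48 hours. At four-day intervals, viable cells will be counted in a small aliquot and the rest transferred to larger vessels to sustain control growth.

4. **Normalization.** On days 4, 8 and 12, each total count will be divided by the product of the fractions retained at earlier passages. The response is R = corrected treated count / corrected matching MTA-only count.

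5. **Estimation.** The absolute IC50 is the dose at which R = 0.5. If R stays above 0.5, the IC50 will be listed as exceeding the highest dose.

6. **Stability.** Treatment will continue wherever the IC50 is still declining. Inconsistent results will be repeated, as intermediate readings can be erratic. Evidence for the 12-day duration is limited to a few prostate lines, so stabilization will be checked in each model.

7. **Supporting data.** An optional day-4 blot may show increased MTAP, suggesting compensation. This explanation is correlative and will not determine classification.

8. **Reporting.** Every IC50 will carry its duration and MTA concentration. A line will be excluded or assigned as a comparator only if its curves remain flat throughout.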